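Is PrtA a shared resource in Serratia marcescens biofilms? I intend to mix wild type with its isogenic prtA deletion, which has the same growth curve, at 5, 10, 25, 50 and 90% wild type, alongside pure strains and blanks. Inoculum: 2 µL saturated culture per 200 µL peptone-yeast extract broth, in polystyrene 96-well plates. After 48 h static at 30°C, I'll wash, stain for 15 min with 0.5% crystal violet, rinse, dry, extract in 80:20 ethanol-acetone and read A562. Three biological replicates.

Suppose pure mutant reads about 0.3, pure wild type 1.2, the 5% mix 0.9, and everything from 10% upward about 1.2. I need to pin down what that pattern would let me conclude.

If each strain contributed independently in proportion to its inoculum, the 5% mix would read about 0.35 and the 10% mix about 0.39. Readings of 0.9 and 1.2 are far above that, with just 5% wild type closing two-thirds of the gap.

Could wild type simply have taken over? On that additive model, it would have to rise from 5% to about 67%, a roughly 40-fold change in the strain ratio, and from 10% to nearly 100%. A 1:100 inoculum allows only about seven net doublings, and the growth curves match, so there is little room for such a shift and no reason to expect massive selective death within 48 h. Preferential attachment could enrich wild type on the plastic somewhat. However, the mutant still consumes its share of the broth, so a tenth as many wild-type cells would each have to deposit roughly ten times as much extra biofilm. A secreted enzyme reaching its neighbours in a static well explains the saturating response much more simply.

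Crystal violet measures total attached material, so the percentages I report will refer to the inoculum.

If all three replicates agree, the pattern supports PrtA, or the products of its activity, being a shared resource. Starting with 5% producers gives substantial rescue, and about 10% is enough to restore wild-type biofilm biomass under these conditions.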